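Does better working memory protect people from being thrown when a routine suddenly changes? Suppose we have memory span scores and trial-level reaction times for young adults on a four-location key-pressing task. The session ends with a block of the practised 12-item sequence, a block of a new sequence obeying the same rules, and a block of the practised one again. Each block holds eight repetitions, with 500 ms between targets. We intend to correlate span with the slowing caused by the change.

The new sequence repeats eight times, so people have time to adjust while being measured. In such tasks, anticipatory gaze can start shifting within two or three repetitions of either switch.

Let training reaction time be B, transfer time B + c, and return time B + d, where c and d vary by repetition. Subtracting the neighbouring blocks' average gives

S = mean(c) − mean(d)/2.

If c declines, mean(c) is below the initial cost, and a positive mean(d) lowers S further. The real size of this bias is unknown, but a correlation with S could reflect adaptation speed.

Plot median correct times by repetition. In each block, subtract the last two repetitions from the first two, then remove the training difference from the other two differences to allow for drift.

If early trials are meaningfully slower, try estimating initial cost as the first two transfer repetitions minus the first two of the last training block. This score is noisy and unvalidated, so check its split-half reliability. Then correlate span with both scores and report whether the answer changes.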